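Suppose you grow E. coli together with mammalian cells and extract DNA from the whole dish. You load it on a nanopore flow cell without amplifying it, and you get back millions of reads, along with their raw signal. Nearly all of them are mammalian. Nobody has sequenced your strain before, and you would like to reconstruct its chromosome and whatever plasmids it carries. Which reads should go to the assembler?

Most of you will say the ones that don't map to the host. But failing to map doesn't make a read bacterial. Host repeats fail too, and the assembler can close them into convincing false plasmids while leaving your chromosome in a tangle.

So ask for positive evidence as well. E. coli's Dam enzyme methylates adenine at a site occurring about every 256 bases. Mammals lack Dam, and you can find those sites in each read without any reference.

Basecall with a 6-methyladenine model, keep the modification tags, and separate out the host reads. At each Dam site, treat a probability above 0.8 as methylated and one below 0.2 as unmethylated. Keep non-host reads with at least three such calls, half or more of them methylated. Those cutoffs are provisional, so adjust them until almost no host reads would pass. Only then estimate depth and assemble. Look among the rejects for small plasmids.

The evidence here is narrow and comes from older pores. Test the benefit by also assembling all the unmapped reads, and a random subset as large as your selection.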